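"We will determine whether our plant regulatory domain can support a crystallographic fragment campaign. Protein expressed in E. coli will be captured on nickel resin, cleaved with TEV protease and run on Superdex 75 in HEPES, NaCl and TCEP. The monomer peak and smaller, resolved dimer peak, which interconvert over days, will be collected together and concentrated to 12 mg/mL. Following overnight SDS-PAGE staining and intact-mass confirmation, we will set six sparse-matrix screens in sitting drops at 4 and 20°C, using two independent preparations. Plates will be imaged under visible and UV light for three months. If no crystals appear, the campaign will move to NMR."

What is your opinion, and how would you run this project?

Because a failed screen will end the crystallographic effort, the protein entering the drops needs to represent the domain's best chance. HEPES, salt and TCEP make a reasonable buffer, and 12 mg/mL is a sensible starting concentration. Residual TEV or uncleaved protein could survive gel filtration, but the gel and intact mass should expose substantial contamination. Six screens at two temperatures provide fair coverage, and UV imaging helps distinguish protein from salt, provided the domain contains tryptophan.

Pooling the peaks is more troubling. Their resolution and slow exchange indicate distinct, long-lived species, possibly involving a domain swap, since TCEP makes a disulfide link less likely. A dimer that resembles the monomer over much of its surface can attach to a growing monomer lattice and obstruct it. Mixtures sometimes crystallize, but this one could suppress crystals or degrade the diffraction needed for fragment work. Neither denaturing SDS-PAGE nor ordinary intact-mass analysis would reveal a noncovalent mixture, and two preparations would simply reproduce it.

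It could be argued that separation is pointless because the species will re-equilibrate during three months of incubation. However, nucleation often begins within hours or days, so a freshly isolated species has a useful window, and established crystals can then draw on that form as exchange continues. Concentration may accelerate dimer formation, and waiting overnight for a gel spends part of that window.

The project should therefore proceed with two changes. Keep the peaks separate, screening the central monomer fractions first and the dimer on its own if there is enough. Then concentrate cold and set the drops on the day of gel filtration, running the gel and mass confirmation in parallel. Crystals remain uncertain, but it is fairly likely that pooling would reduce the odds, and a failure with fresh, separated material would justify the move to NMR much better.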